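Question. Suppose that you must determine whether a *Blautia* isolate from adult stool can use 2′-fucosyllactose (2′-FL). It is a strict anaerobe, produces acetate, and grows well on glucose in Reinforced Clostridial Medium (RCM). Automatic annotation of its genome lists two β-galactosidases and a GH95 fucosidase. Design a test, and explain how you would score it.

Model answer. Any test of a substrate also requires a choice of everything else in the tube. That choice is easily treated as neutral, yet it can decide whether a capability is seen, so failure in one mixture need not mean inability.

RCM is the natural choice here, but growth on glucose says nothing about whether the machinery for an oligosaccharide will operate in it. *Clostridium perfringens* can seem a non-user of 2′-FL in RCM and consume it in yeast-Casitone medium, through an unknown mechanism. Whether *Blautia* behaves similarly is an open question, so the design should allow for a false negative.

Inoculate both media, prepared without glucose, with and without 1% 2′-FL. Include glucose, uninoculated and known-user controls in each. Follow growth for 48 hours, measure acetate, and assess residual sugar by thin-layer chromatography. Score the isolate as a user if 2′-FL is lost and growth or acetate rises above the no-sugar control in either medium.

If only the known user removes the sugar, report "use not detected" under those conditions. Before trying more media, check whether the GH95 has a secretion signal and whether a complete fucosyllactose transporter is encoded. Either makes another medium worth testing. With neither, the gene gives little reason to continue.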